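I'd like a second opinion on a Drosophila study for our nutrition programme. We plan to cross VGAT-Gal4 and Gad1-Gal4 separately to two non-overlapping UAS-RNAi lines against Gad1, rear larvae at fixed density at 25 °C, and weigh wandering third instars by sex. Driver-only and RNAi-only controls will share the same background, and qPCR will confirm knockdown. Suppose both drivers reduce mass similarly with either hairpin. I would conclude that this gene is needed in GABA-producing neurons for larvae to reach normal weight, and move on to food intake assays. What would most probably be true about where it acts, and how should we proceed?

The first thing I would ask is whether lower mass could arise without loss of Gad1. Two non-overlapping hairpins make a shared off-target effect unlikely, and your matched parental controls cover insertion and background effects. Fixed density and separating the sexes remove two major sources of weight variation. Weighing at wandering also means that a simple developmental delay should not masquerade as reduced final size.

Next comes location. Gal4 lines can express outside their intended cells, and activity in gut or fat body would matter for growth. Here, though, drivers based on two different genes would both have to reach the same unintended tissue, and that tissue would itself have to need Gad1. The gene encodes the enzyme that makes GABA, and its larval expression is predominantly neural. Both drivers and the target therefore point to the same cells, leaving me no concrete reason to favour a peripheral explanation.

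Could the larvae be lighter because reduced inhibition impairs their movement or feeding? That is quite possible, but it would explain how the neuronal requirement arises and would leave your conclusion intact. You are claiming that the gene is needed to reach normal weight, which does not require a dedicated appetite circuit. Strong Gad1 loss can be lethal, but partial knockdown yielding wandering larvae with a consistent phenotype across four crosses would still be informative.

Given that result, I would be fairly confident that Gad1 is acting in GABA-producing neurons of the central nervous system, although these drivers would not distinguish brain from ventral nerve cord. Go ahead with the food intake assays as planned, using third instars that are still feeding, since wandering larvae have largely stopped eating.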